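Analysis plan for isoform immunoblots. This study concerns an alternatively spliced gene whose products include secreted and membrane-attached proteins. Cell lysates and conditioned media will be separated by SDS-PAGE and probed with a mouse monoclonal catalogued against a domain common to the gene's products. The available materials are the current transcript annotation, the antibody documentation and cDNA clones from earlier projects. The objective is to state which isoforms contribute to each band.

Specificity will be predicted from the complete immunogen sequence. The catalogue description is insufficient because an immunogen can extend past the named domain into alternatively spliced sequence.

All clones and annotated transcripts will first be translated, older names reconciled, and identical proteins treated as one. Each distinct protein will be aligned to the immunogen, which will be divided wherever the set of isoforms sharing it changes. Complete matches will be recorded as expected positives, and partial matches as unresolved.

Each protein will then be expressed separately with a tag that survives processing, alongside an empty-vector control. One membrane will be probed with the monoclonal and rabbit anti-tag in separate fluorescence channels. Coincident bands will count as recognition, and tag-only bands as expression without recognition. An antibody against a verified common region will provide confirmation. Lysate and medium will be scored separately.

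The segment found in all recognized proteins and no unrecognized ones will be reported as the likely epitope region, pending deletion or peptide competition. Bands will be assigned only among recognized isoforms.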